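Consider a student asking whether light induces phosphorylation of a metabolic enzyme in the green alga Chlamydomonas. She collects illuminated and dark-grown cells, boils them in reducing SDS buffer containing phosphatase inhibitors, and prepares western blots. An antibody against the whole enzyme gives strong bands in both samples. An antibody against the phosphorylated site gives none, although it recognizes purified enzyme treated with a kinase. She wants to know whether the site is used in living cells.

Most workers would load more extract or immunoprecipitate the enzyme. Both remedies assume that the signal survived extraction. Yet heating cells in SDS can eliminate a phospho-specific band while total protein remains visible, even when phosphatases are inhibited. Purified enzyme loaded directly cannot expose that loss.

The first experiment should therefore compare preparations. Divide one culture from each condition into two pellets and freeze them immediately. Boil one as before. Disrupt the other with glass beads in cold 50 mM Tris pH 7.5, 150 mM NaCl, 5 mM EDTA, 1% Triton X-100, 50 mM NaF and protease inhibitors, cooling between bursts. Add loading buffer, then heat only half of this extract at 95°C for five minutes. Run about 50 µg of each preparation together and compare phospho-to-total ratios.

A phosphatase-sensitive band confined to bead extracts shows that the negative depended on preparation. If heating removes it, omit heating thereafter. The evidence for such losses is narrow and their mechanism is unsettled. Most phosphoserines withstand brief boiling, so retain hot SDS wherever it performs at least as well.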